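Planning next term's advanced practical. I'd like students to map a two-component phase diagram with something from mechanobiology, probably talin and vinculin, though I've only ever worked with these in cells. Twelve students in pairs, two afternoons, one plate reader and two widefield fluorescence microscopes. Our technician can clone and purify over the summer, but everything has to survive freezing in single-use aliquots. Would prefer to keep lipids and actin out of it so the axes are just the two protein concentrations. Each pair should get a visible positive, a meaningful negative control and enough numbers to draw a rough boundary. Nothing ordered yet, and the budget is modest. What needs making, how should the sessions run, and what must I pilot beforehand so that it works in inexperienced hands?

I'd make full-length talin-2 with its dimerisation domain intact (talin-1 gives smaller droplets), and full-length human vinculin carrying N773A/E775A plus K944Q/R945Q/K1061Q. Vinculin's head holds its tail through two contacts, and both need disrupting for it to condense closed talin. The familiar N773A/E775A mutant weakens only one, so expect essentially no droplets from it. Make wild-type vinculin as the negative control.

Express them His-tagged in E. coli, purify by nickel, ion exchange and gel filtration, and dye-label a little talin to use at 5%. Start with talin, because it is large and easily clipped, and aim for 10 mg of each protein.

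Pilot in 10 mM imidazole pH 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP and 1 mM DTT with an oxygen scavenger, comparing 0.25% methylcellulose (4000 cP) with 1 to 3% PEG. Other buffers may behave differently. Choose conditions where the mixture gives round, fusing droplets but wild type and single proteins stay clear. Confirm this with thawed aliquots, then have a novice run the protocol. If talin disappoints by midsummer, switch to the well-established polySUMO/polySIM pair.

On afternoon one, each pair runs the positive, the controls and a four-by-four grid (try 0.5, 1, 3 and 6 µM), using 20 µl wells in passivated glass-bottom 384-well plates. Equalise storage buffer across wells, since salt suppresses droplets. Stagger starts so everyone images an hour after mixing, with 25 microscope minutes per pair. On afternoon two, they repeat and refine their boundary, then pool results.

Score droplets by microscopy, using turbidity at 350 nm only if your pilot shows enough signal. Supply the crowder premixed, since beginners pipette viscous stocks badly.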